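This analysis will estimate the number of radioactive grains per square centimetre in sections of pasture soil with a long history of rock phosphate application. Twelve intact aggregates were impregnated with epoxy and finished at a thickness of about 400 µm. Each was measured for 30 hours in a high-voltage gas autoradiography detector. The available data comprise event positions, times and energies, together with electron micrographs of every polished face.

Hotspots form wherever the detector repeatedly registers charge, whether from decay or from apparent discharges at dust and surface air pockets. Pockets matter in sections exceeding roughly 100 µm, and neither spectra nor repositioning reliably excludes them. Every hotspot will therefore be classified by its behaviour over time.

Each complete run will be divided into 25 equal intervals, and each spot's fractional counts plotted. Constant profiles will indicate long-lived sources. A rise lasting several hours followed by a plateau will suggest a pocket, and fading will suggest dust or electronics. Erratic profiles will also be flagged.

Constancy will be assessed by χ² = Σ(n − m)²/m, for raw interval counts n with mean m, with degrees of freedom equal to intervals minus one. Intervals will be pooled until m exceeds five. Flat profiles with few counts will remain unresolved.

Micrographs will be checked for underlying voids, and steady spots will undergo elemental mapping. Only steady sources will enter the near-surface grain density. Probable artifacts, unresolved spots and thickness will be tabulated alongside it.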